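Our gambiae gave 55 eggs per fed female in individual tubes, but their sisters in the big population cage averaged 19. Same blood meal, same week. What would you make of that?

My best bet is that the cage females made similar clutches, but only about a third laid them in the dish. A yield of 55 is reasonable for gambiae, and the shared blood meal argues against a nutritional problem. A tubed female sits right beside a wet surface, whereas one in a big cage has to find and accept the dish, and may hold her eggs for days or lay elsewhere. In darkness, eggs often end up on a shiny floor, probably because it resembles water.

Check the denominator first, though. If 19 is per female present, while the tubes received only well-engorged females, unfed, partly fed and dead ones could explain the whole gap. Less likely, eggs went onto sugar wicks or damp surfaces, were taken by ants or were undercounted in clumps. Poor mating only explains the difference if the groups mated separately or your tube average excluded nonlayers.

The quickest test is to inspect the floor and dissect 20 to 30 cage females the morning after egg collection. Mature eggs with sperm in the spermatheca point to the laying site, while mature eggs without sperm point to mating. Mostly empty ovaries mean they either laid or never developed a batch, so look for stray eggs and check the feeding rate.

Next round, remove unfed females and count those remaining. From 48 hours after feeding, offer three or four wide, dark dishes lined with filter paper and holding about a centimetre of water. Put them on the floor and near resting sites, away from draughts, and collect daily for three nights, with a dusk period before lights-out. If the floor is reflective, aim a dim lamp all night at the dish nearest the resting site to help females find it. The best brightness is uncertain, so start faint and compare dish and floor eggs with and without it. Tube 20 randomly chosen females from that same cage for comparison, including zeros in the average. If many were virgins, allow five to seven nights with males before feeding.

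If the gap persists, move gravid females into a 30 cm cage for laying. Should you need eggs now, try that with the current females, since any still holding a batch may lay overnight.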